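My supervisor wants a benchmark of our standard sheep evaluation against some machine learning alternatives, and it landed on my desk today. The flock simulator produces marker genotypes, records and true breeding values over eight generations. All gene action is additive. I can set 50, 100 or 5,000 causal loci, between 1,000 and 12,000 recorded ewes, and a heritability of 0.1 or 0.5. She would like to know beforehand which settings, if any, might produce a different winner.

I nearly answered that GBLUP wins everywhere, especially with scarce, noisy records. That overlooks its equal prior variance for all markers, which gains almost nothing from sparsity. Trees can focus on the few large loci.

So I expect a tuned random forest to win modestly at 50 QTL, particularly with 1,000–2,000 ewes and a heritability of 0.1. The lead should be gone by 100 QTL, and GBLUP should be best at 5,000, because the forest deteriorates while GBLUP holds steady. Residual networks may beat GBLUP at 50–100 QTL once I reach 10,000 ewes. These boundaries come from a single simulation design, so ours may differ.

I will cross all three factors, nesting the smaller locus and ewe sets. After tuning on a spare replicate, I will run every model on the same 20 and predict later lambs. Each scenario gets its own paired difference from GBLUP in correlation with true values, with a standard error. I will also regress true on predicted values, expecting forest slopes above one.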